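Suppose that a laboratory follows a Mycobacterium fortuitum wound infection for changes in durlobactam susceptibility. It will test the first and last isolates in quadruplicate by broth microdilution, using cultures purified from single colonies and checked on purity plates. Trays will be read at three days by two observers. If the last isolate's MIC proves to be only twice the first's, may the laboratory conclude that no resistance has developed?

Contamination is the first thing most readers would question, and the purity plates deal with it.

Notice instead that a statement about the organism is to rest on its behaviour in a single kind of culture. When a trait depends on how cells are grown, an assay may be highly reproducible and still miss it. Extra wells and observers reduce scatter, but all examine the same conditions.

Here those conditions are liquid, and a twofold step would be dismissed as ordinary variation. Yet in another rapid grower, M. abscessus, loss of the cell wall enzyme PonA1 shifts the durlobactam MIC twofold or less in broth and more than sixteenfold on agar. The mechanism is unknown, so we can only suspect that M. fortuitum does likewise.

The laboratory may conclude that broth detected no meaningful shift, and should add that this cannot exclude resistance. To settle the matter, it should test both isolates and a susceptible reference together on 7H10 agar, with doubling concentrations from 1 to at least 128 mg/L, validating incubation for this species. An agar rise of fourfold or more, independently repeated, would indicate reduced susceptibility whatever the broth showed.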